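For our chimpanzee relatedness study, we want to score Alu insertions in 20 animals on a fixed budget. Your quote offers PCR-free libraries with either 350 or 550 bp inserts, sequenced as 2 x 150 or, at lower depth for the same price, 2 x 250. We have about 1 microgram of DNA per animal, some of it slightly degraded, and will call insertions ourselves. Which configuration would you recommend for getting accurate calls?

I would choose 350 bp inserts with 2 x 150 reads for all 20 animals, aiming for about 30x if the budget allows.

Depth matters most because relatedness estimates depend on distinguishing heterozygotes from homozygotes, which takes enough reads from both alleles. You do not need to read through the whole Alu, since junction reads and pairs anchored in the flanking sequence identify it well. The shorter library also suits your DNA, as conventional PCR-free protocols typically ask for 1 microgram for 350 bp inserts and 2 micrograms for 550 bp.

The alternatives are better in narrower circumstances:

- The 550 bp library with 2 x 150 reads gives more anchoring pairs and helps in repetitive flanks. I would choose it only if you could supply more intact DNA from every animal.
- The 2 x 250 option helps assemble the inserted sequence, but costs depth, and on 350 bp fragments the mates overlap substantially.

Before submitting, measure concentration by fluorometry and check fragment sizes. Slight degradation is usually fine if most DNA remains several kilobases or longer. Try the worst two samples first, and if yields are poor, consider a lower-input PCR-free preparation for the whole set so that library differences do not resemble biological ones.

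For calling, align to a recent chimpanzee assembly with BWA-MEM and use a tool such as MELT with a matching repeat annotation. Within about one fragment length of a reference Alu, require split-read support for new insertions, because ordinary pairs reaching into that Alu can mimic one. Discover sites across all animals, then genotype everyone at every site, treating poorly covered sites as missing. Include Alus present in the reference but absent from some animals, which appear as deletions. Check 20 to 30 loci by PCR, and test Mendelian consistency in any known families.

If the budget buys less than about 15x, expect more missed heterozygotes and use genotype likelihoods. In either case, call SNPs from the same reads, because they provide a strong independent check on your relatedness estimates.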